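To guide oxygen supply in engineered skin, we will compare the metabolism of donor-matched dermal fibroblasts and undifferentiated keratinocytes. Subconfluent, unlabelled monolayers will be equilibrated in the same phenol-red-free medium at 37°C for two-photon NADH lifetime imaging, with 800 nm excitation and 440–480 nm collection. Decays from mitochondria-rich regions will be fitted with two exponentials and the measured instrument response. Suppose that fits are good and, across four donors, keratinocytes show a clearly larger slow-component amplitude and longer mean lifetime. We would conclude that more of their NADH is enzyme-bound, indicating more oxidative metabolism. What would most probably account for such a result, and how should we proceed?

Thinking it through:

The fit sorts photons by arrival time, so I first want to know what emitted them. Shared medium and temperature make environmental differences unlikely. Collagen second harmonic light would fall at 400 nm, outside your window, and flavins emit mostly beyond 480 nm. NADPH does get through and could lengthen the decay, although I have no strong reason to expect it to separate these cells so consistently.

Excitation matters more here. NADH is excited much less efficiently at 800 nm than around 740 nm, which gives other fluorophores a larger share of the signal. Keratinocytes contain an abundant one that fibroblasts lack, namely keratin. Even undifferentiated cells are rich in keratins 5 and 14, and the filaments run among the perinuclear mitochondria, so selecting those regions won't exclude them. Keratin fluorescence overlaps your collection band, with a lifetime on the nanosecond scale, well above free NADH's roughly 0.4 ns. Two exponentials could absorb it into the slow component and still fit beautifully. All four donors would agree because the difference comes with the cell type.

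I therefore think keratin fluorescence is the likeliest explanation, with moderate confidence, although a real metabolic difference could lie underneath it. I'd test that by imaging both cell types at 740 and 800 nm, before and after respiratory inhibition with rotenone. Mitochondrial NADH should brighten and its mean lifetime shorten, while keratin should stay essentially unchanged. A gap that narrows at 740 nm, with an unresponsive slow signal in keratinocytes, would support this reading.

For the oxygen supply itself, measure oxygen consumption per cell and design around those rates. I wouldn't call the keratinocytes more oxidative from these lifetimes.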